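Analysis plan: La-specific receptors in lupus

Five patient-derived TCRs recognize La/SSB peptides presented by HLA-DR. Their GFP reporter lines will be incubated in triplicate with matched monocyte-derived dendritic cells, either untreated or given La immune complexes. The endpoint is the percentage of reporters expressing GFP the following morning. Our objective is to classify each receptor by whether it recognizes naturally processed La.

GFP in these cultures can arise from supplied La or from La the dendritic cells synthesize, so fold change could reject an authentic autoreactive receptor. Untreated and loaded wells will therefore both receive anti-DR or isotype at 10 µg/mL. We will report loaded minus untreated, alongside untreated isotype minus untreated anti-DR. Receptors whose blockable baseline exceeds replicate and irrelevant-TCR variation will be retained and assessed for loading responses on same-donor monocytes or PBMCs. Precedent is limited, so claiming endogenous La will require knockdown and donors sharing only the restricting allele.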